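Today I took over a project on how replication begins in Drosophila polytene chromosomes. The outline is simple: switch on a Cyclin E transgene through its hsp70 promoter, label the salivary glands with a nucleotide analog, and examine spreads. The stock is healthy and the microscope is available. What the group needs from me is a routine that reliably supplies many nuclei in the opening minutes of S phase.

My first instinct is 37 °C, as for most hsp70 constructs. But I need cells to respond together, and that temperature makes them start slowly and raggedly. The likely explanation is a general pause in transcription from which each cell emerges on its own schedule. With 35 °C, transcription should be running again by the end of heating, and starts cluster within some 20 minutes. That is the main decision.

Age comes next. Young larvae are still endocycling, which would confuse the picture, so I want third instars with pupation imminent. Few of their nuclei are replicating, though they can still be induced to.

At the bench, I will put them in a humid, vented tube and keep them beneath the water level of a 35 °C bath for 30 minutes. The clock starts when they return to room temperature. Dissecting at 70 minutes should catch the leading nuclei, while at 90 virtually all should label, with the leaders about 20 minutes in. I will incubate the glands in EdU, at 4 µM in PBS, for 7–10 minutes and fix them at once.

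Those times apply to SuUR larvae grown at 18 °C. The temperature advantage is only qualitatively supported and its mechanism is untested, so I will run my own series, every ten minutes between 60 and 100, with untreated larvae at the same stage.

Percent labeled cannot tell me whether nuclei are synchronous, so I must read the patterns. First comes dim labeling with several dozen bright points in puffs and decondensed stretches, sparing dense bands. More intense double stripes follow. If only the chromocenter and heavy bands glow, I am probably seeing the tail of a natural cycle. I will adopt the soonest time at which early patterns are nearly universal, and compare our loci with natural early S phase.

I will stop using induced material at about three hours, when the two kinds of S phase become hard to separate. The induced one also appears to stall partway, so questions about late replication need unheated larvae.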